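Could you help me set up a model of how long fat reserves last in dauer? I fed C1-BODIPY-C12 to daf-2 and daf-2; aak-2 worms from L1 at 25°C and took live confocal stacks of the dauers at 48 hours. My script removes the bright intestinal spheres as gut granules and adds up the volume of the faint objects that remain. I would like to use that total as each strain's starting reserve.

Your animals are newly formed daf-2 dauers, in which the bright spheres are predominantly lipid droplets. Gut granules are brightest in late non-dauer larvae, but applying that rule here deletes the reserve you want to model.

Before fitting anything, image both backgrounds carrying glo-4, which removes gut granules, with matched stage, dye and settings. If the spheres persist, drop the brightness exclusion and recalculate the starting volumes with them included. If they disappear, they were probably gut granules, and your starting values should come from fixed staining.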